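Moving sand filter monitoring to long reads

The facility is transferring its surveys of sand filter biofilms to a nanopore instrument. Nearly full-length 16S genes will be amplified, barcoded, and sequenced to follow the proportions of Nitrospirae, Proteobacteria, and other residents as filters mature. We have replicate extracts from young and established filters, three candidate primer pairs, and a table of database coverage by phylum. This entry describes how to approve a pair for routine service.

1. Treat the coverage table as a list of things to test. Long reads still come from a competitive PCR, in which a group's final share is its starting share multiplied by its fold amplification relative to the community's abundance-weighted mean. A phylum listed as poorly covered can finish in excess.

2. Recalculate coverage from current sequences that span both primer sites. Record simple mismatch totals beside the weighted scores, because weighting may write off templates that actually amplify. The case for simple totals is tentative, so compare both with your reads.

3. Put the same replicate extracts through every candidate's complete service protocol. Hold each annealing temperature at its intended value, since a stricter setting may increase the cost of mismatches.

4. Obtain a separate estimate from those very extracts, without which no pair is approved. Run qPCR for each abundant or flagged group and for total bacteria, ideally with two total assays. Verify plasmid standard curves, efficiencies, and melting curves, because errors here carry into every comparison.

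5. Compute R = read fraction / (group copies / total bacterial copies). An R of 2 suggests a twofold excess, and 0.5 suggests a twofold deficit. Judge both against replicate variability, and also record the rank correlation between methods. When several groups look low, search for an inflated one, because fractions must sum to one.

6. Identify the organisms in each read length peak before setting length filters. Gene length varies naturally, and a narrow window could discard residents.

7. Refer important conflicts to shotgun sequencing or a mock community. The qPCR assays have their own preferences, and R establishes neither a cause nor a correction.

8. Approve the pair that best balances agreement with qPCR, richness at matched depth, consistent replicates, and low organelle content. The pair with the broadest coverage may well win, but it must pass the same checks.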